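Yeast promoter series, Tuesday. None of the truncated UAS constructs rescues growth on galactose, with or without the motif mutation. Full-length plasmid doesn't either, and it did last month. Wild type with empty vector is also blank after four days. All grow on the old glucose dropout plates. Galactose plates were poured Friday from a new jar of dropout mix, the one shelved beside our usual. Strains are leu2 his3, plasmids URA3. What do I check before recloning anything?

Check the label on the new jar. It probably lacks leucine or histidine, which your strains need and URA3 plasmids don't supply. The blank wild type points to the plates, so don't reclone.

- If it's the wrong mix, repour with your usual minus-uracil mix.
- If it's right, check Friday's recipe for missing nitrogen base, ammonium sulfate or 2% galactose. Some jars include nitrogen base and others don't.

To confirm, spread 250 µl leucine and 100 µl histidine (both 10 mg/ml) on one Friday plate and 1 ml of 40% glucose on another. Dry them and streak wild type. Growth with amino acids implicates the mix, growth with glucose implicates the galactose, and neither suggests the base.

Meanwhile, pour fresh plates from known good stocks and test wild type and full-length alongside the truncations.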